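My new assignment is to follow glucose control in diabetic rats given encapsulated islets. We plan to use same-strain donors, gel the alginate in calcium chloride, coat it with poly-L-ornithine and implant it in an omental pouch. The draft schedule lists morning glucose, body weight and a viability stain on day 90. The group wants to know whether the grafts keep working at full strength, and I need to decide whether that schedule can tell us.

The detail that stands out is coated, calcium-crosslinked alginate spending three months in the omentum. With granulosa and theca cells inside, some such rat implants show falling estradiol from about day 40–60, although progesterone is stable, FSH and LH remain suppressed and most cells survive. Making the same capsules with strontium keeps estradiol level. Calcification is the likely reason, though that has not been demonstrated.

I can't assume that insulin will behave like estradiol. Even for ovarian cells, findings with calcium gels differ from lab to lab. Still, I have good reason to measure secretion directly. A viability stain won't tell me output, and a graft with spare capacity could weaken before morning glucose changes.

My priority is therefore a weekly C-peptide measurement through day 90, paired with glucose under consistent feeding conditions. I'll add periodic glucose challenges to probe reserve. Diabetic rats with empty capsules will show what the remaining pancreas contributes, and healthy rats will provide the normal range. At retrieval I'll examine the capsules for mineral, fibrosis and living islets.

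If secretion declines over several weeks while the islets remain largely viable, I'll put the gel on trial before concluding that they are exhausted, even if I find no deposits. That means dividing one islet preparation between calcium and strontium gels, with the same alginate, coating, dose and site. I'll first need to find a strontium chloride concentration and gelling time that give sound capsules and responsive islets. For this cell type, the swap is only something worth testing.

If many cells have died, or both gels fade alike, I'll turn to oxygen supply and other causes of islet loss.

For now, I'll keep calcium in the first cohort and add the weekly C-peptide samples and both control groups.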